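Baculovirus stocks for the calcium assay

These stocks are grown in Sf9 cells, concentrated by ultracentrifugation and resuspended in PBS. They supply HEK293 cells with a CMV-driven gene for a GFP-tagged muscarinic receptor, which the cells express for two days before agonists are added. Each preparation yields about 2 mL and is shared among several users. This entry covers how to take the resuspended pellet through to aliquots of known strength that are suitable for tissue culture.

1. Confirm what the particles must deliver. Filtering a concentrate can severely impair delivery of soluble protein carried from insect cells inside the viral envelope. Here the HEK293 cells make the receptor from delivered DNA, so ordinary final filtration is appropriate.
2. Pass the concentrate through a sterile 0.45 µm PVDF filter in the cabinet. This removes clumps and lowers the risk of contamination, usually at little cost in titre.
3. Dispense into sterile tubes and culture a sample, because filtration does not guarantee sterility. Refrigerate working aliquots in the dark to preserve activity.
4. Titre the filtered material, since that is what users will receive. Spin a dilution series onto cells at 600 × g for 30 minutes and count GFP-positive cells at 24 hours.
5. Find the volume in mL that gives 10% positive cells, and divide 0.1 times the cell number by it. This gives transducing units per mL.
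6. Dose assay plates by that value, because it measures the gene transfer on which the assay depends.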